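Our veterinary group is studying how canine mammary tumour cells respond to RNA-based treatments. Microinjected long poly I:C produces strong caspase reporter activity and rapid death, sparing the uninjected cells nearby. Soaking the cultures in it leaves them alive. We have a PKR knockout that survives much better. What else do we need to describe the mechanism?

Test whether PKR has an endosomal partner. In HeLa, its translation block removes cFLIP, freeing TRIF signalling to kill through caspase 8. That arrangement would fit everything you describe, including the spared neighbours, although it needs checking in dog cells.

Add TRIF and PKR/TRIF knockouts, and film all lines for 3 to 24 hours after injection. Inject parental cells pretreated for six hours with 20 µM chloroquine too, verifying that PKR remains active. Then compare soaking, RNA-independent PKR activation, and both. Extra killing from the combination that disappears without TRIF supports cooperation.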